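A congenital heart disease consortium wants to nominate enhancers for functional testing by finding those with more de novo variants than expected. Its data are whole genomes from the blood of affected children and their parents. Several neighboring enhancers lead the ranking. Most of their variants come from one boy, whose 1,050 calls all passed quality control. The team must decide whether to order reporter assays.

Most people would first confirm the boy's variants by Sanger sequencing.

Question 1. Why would confirmation not justify the assays?

Answer. The variants could be real but inherited. If most of a parent's blood descends from a cell with a deletion, alleles on the lost segment nearly disappear from that sample, although the parent still transmits them. Retesting the same blood repeats the mistake, and every enhancer in the segment can look enriched.

Question 2. Which check separates this from a high mutation rate?

Answer. Display all his calls by chromosomal location. Hypermutation spreads across the genome, while parental loss produces one dense patch. Inside any patch, compare each parent's ratio of heterozygous to homozygous genotypes with unrelated samples. Depleted heterozygosity plus a few reads bearing the boy's alleles identifies the parent. Another tissue from that parent can settle doubts.

Question 3. If parental loss is confirmed, what changes?

Answer. Mask the patch and see whether his remaining count fits his parents' ages. Remove the trio, refit the expected counts and rank the enhancers again before ordering anything.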